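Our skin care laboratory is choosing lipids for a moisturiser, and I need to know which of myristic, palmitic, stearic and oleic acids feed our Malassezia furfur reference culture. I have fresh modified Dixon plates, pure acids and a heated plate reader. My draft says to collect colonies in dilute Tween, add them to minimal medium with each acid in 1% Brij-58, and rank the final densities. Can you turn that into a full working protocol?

The change that matters most is replacing Brij-58 with Tergitol NP-40. Brij works for Saccharomyces synthase mutants, but lipid-starved M. furfur does not grow in it even when given usable acids, and reducing the dose does not help. Any faint growth under your draft could come from Tween or Dixon lipids. Tergitol allows efficient growth on suitable acids without feeding the yeast itself.

1. Obtain Tergitol NP-40, and do not substitute Nonidet P-40, which is a different product.
2. Lift colonies into plain sterile water, leaving out the Tween.
3. Adjust to about 5 million cells per ml in minimal medium with no lipid or detergent. Shake for three days at 33°C. Expect roughly three quarters to survive.
4. Make a 10 mM stock of each acid in 10% Tergitol. Warm until dissolved and filter. Warm the saturated stocks again just before pipetting.
5. Combine 120 µl minimal medium, 15 µl stock and 15 µl starved cells per well. The final concentrations are 1 mM acid and 1% Tergitol.
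6. Add a cell-free blank for every supplement. Also inoculate Tergitol alone, Dixon medium, and Tergitol with 2 g/l ox bile.
7. Incubate with shaking at 33°C, measuring OD600 every hour for 72 hours.
8. Subtract the matching blanks and examine the wells under a microscope, because palmitic and stearic acids can form particles that raise the reading.

Before ranking anything, confirm that Tergitol alone stays clear, Dixon cultures restart in about a day, and bile outperforms the single acids. Palmitic and oleic acids should perform similarly. If Dixon works and palmitic acid does not, investigate the carrier first.

Myristic acid will probably do poorly, but that does not clear every ingredient containing that chain, since it is reportedly usable as a phospholipid.

This advice rests on a single strain of your species. Begin with a small plate comparing the two carriers, each with and without palmitic acid.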